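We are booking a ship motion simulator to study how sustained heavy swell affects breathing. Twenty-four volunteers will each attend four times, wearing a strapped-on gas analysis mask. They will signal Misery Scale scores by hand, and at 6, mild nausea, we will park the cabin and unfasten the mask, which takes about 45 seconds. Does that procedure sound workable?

Stop before nausea starts, at the first score of 4 or higher, because vomiting into a mask risks choking. At 6, retching or vomiting can follow within half a minute, even after a long stable stretch. Over repeated visits, allow for that in roughly a quarter of people, or six of yours. This estimate is weakly supported and may differ for swell.

Earlier stopping is unproven, so use masks that volunteers can pull off instantly, have them signal changes at once, and include vomiting in consent. Pilot without masks, watching beyond each stop.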